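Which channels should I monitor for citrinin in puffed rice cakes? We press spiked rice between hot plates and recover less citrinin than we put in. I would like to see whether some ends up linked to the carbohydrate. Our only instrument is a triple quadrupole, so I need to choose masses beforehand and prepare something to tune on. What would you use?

Tune on citrinin heated with genuine starch (140 °C, 60 minutes) and then digested with α-amylase, starting with positive-mode 369.2 → 207.1. That precursor is citrinin plus glucose after losing both H₂O and CO₂. Add 531.2 for the disaccharide version. A channel for the intact ester would show almost nothing.

Skip methyl glucoside as a tuning model, since your citrinin may vanish without providing any usable conjugate peak. Digest the cakes too, finishing with amyloglucosidase. The identities are not firmly established and you lack accurate mass, so include digested unspiked cakes and citrinin heated by itself.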